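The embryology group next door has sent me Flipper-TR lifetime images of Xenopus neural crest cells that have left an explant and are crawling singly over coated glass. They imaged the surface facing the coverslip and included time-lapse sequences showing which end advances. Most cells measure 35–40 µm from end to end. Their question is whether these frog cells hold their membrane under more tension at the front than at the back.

Comparing the tip with the cell body could manufacture polarity. Cells on glass show elevated lifetime in their outer 1–2 µm, retracting ends included, seemingly because unattached membrane reads some 0.25 ns higher. My reference needs that same rim.

I'll draw matched regions reaching 10 µm inward from the advancing and retracting edges, then calculate front mean minus rear mean. The rims approximately cancel, leaving the long protrusion-driven component. Thin lamellipodia can spoil the cancellation, so I'll also look for a gradual decline behind the front and a quick plateau behind the rear.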